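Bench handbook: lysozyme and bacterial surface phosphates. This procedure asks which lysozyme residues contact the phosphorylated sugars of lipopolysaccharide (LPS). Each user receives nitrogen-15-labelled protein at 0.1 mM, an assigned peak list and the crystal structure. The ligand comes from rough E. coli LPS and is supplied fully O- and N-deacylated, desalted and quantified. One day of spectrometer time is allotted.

1. Use the supplied ligand. Acylated rough LPS can be too poorly dispersed to give shifts even with a true binder, and smooth LPS is then preferable because its O-antigen helps keep it in water. Complete deacylation leaves a soluble oligosaccharide, so there is no reason to switch.
2. Put both partners in the same buffer and check the pH, because the ligand's phosphates can alter it.
3. Collect HSQC spectra at 0, 0.5, 1, 2, 5 and 10 equivalents. Molar ratios are meaningful here because no ligand is hidden in lipid aggregates.
4. Inspect peak heights and sample clarity, since precipitation would invalidate the concentrations.
5. Score each residue as √(ΔδH² + (0.14ΔδN)²), which compensates for the wider nitrogen shift range. Highlight scores greater than twice the standard deviation on the crystal structure, where a continuous patch supports a binding site.
6. If exchange is fast and the shifts level off, fit a binding curve that allows for ligand depletion, because the protein takes up part of each addition.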